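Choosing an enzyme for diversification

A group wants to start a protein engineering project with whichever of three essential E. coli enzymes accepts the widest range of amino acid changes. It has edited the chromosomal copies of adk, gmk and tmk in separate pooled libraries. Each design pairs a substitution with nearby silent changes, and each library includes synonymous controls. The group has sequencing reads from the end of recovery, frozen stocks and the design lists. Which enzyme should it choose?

The choice depends on three tolerated fractions that these reads cannot yet supply. Cells with a ruined essential gene can remain detectable after two days of recovery, perhaps because they have enzyme to spare. They disappear at a different rate for each gene, so the enzyme whose defective variants linger longest can falsely appear most adaptable. An excess of several percentage points can reverse a close ranking. Grow the libraries until losses level off in all three before choosing.

1. Estimate editing coverage as the fraction of designed synonymous controls detected after recovery.
2. Expand each library overnight and sample it as generation zero.
3. Split it into three cultures, keeping OD600 at or below 0.5. Transfer about 1,000 edited cells per variant, allowing for a possible unedited majority.
4. Sample at 5, 10 and 15 generations. Count generations by summing log2(final OD/starting OD) over passages.
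5. Sequence at comparable depth per variant, accepting only reads with both the substitution and its silent changes.
6. Plot the fraction of edits below about ten reads against generations. Choose one endpoint at which every curve has largely flattened, continuing beyond 15 if any still climbs. This step matters most.
7. Divide the substitutions present at that endpoint by the number designed. Report the decrease from the recovery estimate, since no general correction factor exists.
8. Look for slow growers, which passaging can also remove. For variants with at least five starting reads, regress log frequency on generations with inverse Poisson variance weights, then subtract the modal slope. Flag strongly negative survivors.
9. Confirm that catalytic substitutions are depleted and independently built libraries agree. Reconstruct unexpected survivors individually.

Select the enzyme with the highest endpoint fraction, provided that coverage is comparable and its lead exceeds the variation between libraries. Support for 15 generations is narrow, so the group's own curves must decide when to stop.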